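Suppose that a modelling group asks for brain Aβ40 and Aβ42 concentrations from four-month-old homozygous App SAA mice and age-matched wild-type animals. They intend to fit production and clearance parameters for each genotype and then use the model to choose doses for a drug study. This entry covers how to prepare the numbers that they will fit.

An immunoassay reading reflects both how much peptide is present and how well the kit detects it, and an epitope map cannot predict the latter. A model will mistake any unequal detection for biology.

1. Measure with the MSD V-PLEX 4G8 kit. It is more sensitive in this tissue than the 6E10 kit, even though the Arctic mutation falls inside the 4G8 epitope. The margin is uncertain, so apply no conversion factor between kits.
2. Add equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42 to portions of pooled extract. Subtract the unspiked reading and compare the fractions recovered, because the genotypes make different peptides.
3. Where recoveries disagree, try genotype-matched calibrators first. Uncorrected bias would pass into the fitted parameters and the doses.
4. Tell the modellers that lower knock-in Aβ40 readings do not establish slower production. Poorer antibody binding and a true effect of the Austrian mutation both remain candidates.
5. Supply Aβ42/Aβ40 as a fitting target, since it removes bias common to both peptides. Release the concentrations for fitting once recoveries agree.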